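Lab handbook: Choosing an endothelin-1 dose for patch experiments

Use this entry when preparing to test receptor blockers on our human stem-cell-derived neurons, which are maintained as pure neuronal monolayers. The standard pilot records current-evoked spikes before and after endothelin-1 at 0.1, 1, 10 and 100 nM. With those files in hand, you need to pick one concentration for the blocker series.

Endothelin-1 constricts vessels in tissue that retains them, which disrupts slice recordings at nanomolar doses. Our monolayers have no vessels, so choose the dose as usual.

1. Keep every pilot concentration, because the 200 pM slice limit is irrelevant here.
2. Apply routine recording quality checks, since failing patches distort spike counts.
3. Plot firing changes against concentration, correcting with time-matched vehicle to allow for drift.
4. Choose the lowest near-maximal dose, even if it is nanomolar, because blockade is easiest to measure against a clear response.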